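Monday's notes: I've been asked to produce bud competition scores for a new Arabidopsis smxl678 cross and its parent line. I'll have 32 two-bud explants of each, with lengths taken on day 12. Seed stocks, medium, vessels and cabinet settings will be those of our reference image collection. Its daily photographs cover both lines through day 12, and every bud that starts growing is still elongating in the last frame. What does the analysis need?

Two final lengths contain no record of which bud grew when. That matters if a leading bud stops and its neighbor then catches up, because the pair ends up looking as though neither had dominated. Explants of Arabidopsis SIP1pin1smxl678 often do exactly this, and it also occurs within 10 days in brc1brc2smxl678. Seeing smxl678 in a new cross would normally send me to measure daily and plot top bud against bottom bud, looking for a path that leaves an axis and heads for the diagonal.

But that sequence needs the leader to stop before scoring. Our photographs follow these same lines, under these same conditions, for the whole period I will use, and the leaders keep going. The time course I would have run already exists and excludes the problem. Final lengths will do.

So my steps are the usual ones.

1. I'll set up the explants as planned and note the starting bud lengths.
2. On day 12, I'll measure the top and bottom bud of each, keeping the two values paired.
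3. I'll separate explants with an active bud from those where nothing grew out. Two dormant buds of equal size would otherwise pass for evenly shared growth.
4. I'll report the percentage of active explants for each line as a result in its own right.
5. For each active explant, I'll compute the relative growth index, RGI = longer length / (top length + bottom length). A pair measuring 40 and 10 mm would score 0.8. The scale runs from 0.5, for equal buds, to 1, for complete dominance.
6. I'll compare the RGI distributions of the two lines, treating each explant as one observation.

If the cross scores lower, I can say that one bud dominates less than in the parent over these 12 days. I'm booking the day-12 measurement and using endpoint RGI.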